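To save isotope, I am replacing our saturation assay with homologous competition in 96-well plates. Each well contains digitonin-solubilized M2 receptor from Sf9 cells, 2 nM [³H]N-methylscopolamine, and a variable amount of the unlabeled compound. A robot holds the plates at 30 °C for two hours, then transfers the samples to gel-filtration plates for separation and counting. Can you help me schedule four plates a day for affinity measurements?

Load the plates in the evening, seal them, and stagger separation so that each gets about 15 hours. Changing the format leaves the receptor's slow behavior intact. Binding of this ligand reaches a maximum around 20 minutes, then relaxes to a lower value that stays constant from 9 to 21 hours. At two hours, your robot could give very reproducible counts that are all above equilibrium.

The usual allowance of five dissociation half-lives fails because sites apparently drift into a lower-affinity state, even though dissociation can look like one clean exponential. Lower overnight counts are therefore no reason to shorten the run.

Before fixing the schedule, prepare wells with total ligand below, near, and above 10 nM, the approximate Kd, along with nonspecific controls. Separate several sets during the first hour and others at 3, 6, 9, 15, and 21 hours. Accept 15 hours if specific binding has reached a stable, nonzero level in every series and agrees with a separate overnight curve. If counts keep falling, investigate inactivation.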